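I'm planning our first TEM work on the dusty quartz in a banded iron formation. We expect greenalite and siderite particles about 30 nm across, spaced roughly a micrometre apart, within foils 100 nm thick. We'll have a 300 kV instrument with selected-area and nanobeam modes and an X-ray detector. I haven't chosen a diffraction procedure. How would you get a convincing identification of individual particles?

People usually worry about catching several particles at once, but at a micrometre apart yours are easily isolated. You can't isolate them so easily from the crystal that encases them. Whenever electrons pass through two lattices in turn, the pattern contains both sets of reflections plus combinations of them, so deleting the known set doesn't recover the unknown one. In either of your modes, some 70 nm of quartz would dominate, and its combination spots could lead you to the wrong mineral.

Fortunately, the beam amorphizes quartz faster than it does greenalite or siderite. Why is unknown, and the doses haven't been measured, so learn the timing on a particle you can afford to lose.

Calibrate on untouched quartz at 4.26 and 3.34 Å, and finish any texture imaging or valence work. Take a reference pattern of the target. Now bathe it and all the quartz in the selected area at ordinary imaging intensity, checking the pattern at intervals. Condense a little if nothing changes, but avoid full focus, which can damage greenalite. Stop when quartz shows only a halo near 4 Å, and verify that the surviving spots match the reference.

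Then tilt and record, treating any crystalline quartz that swings into view and blanking the beam when idle. Index spacings and angles on several particles, and check their composition by X-rays. Look for 3.59, 2.79, 2.35 and 1.73 Å from siderite. For greenalite, you need edge-on plates showing the roughly 23 Å superlattice in addition to the 7.2 Å basal planes.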